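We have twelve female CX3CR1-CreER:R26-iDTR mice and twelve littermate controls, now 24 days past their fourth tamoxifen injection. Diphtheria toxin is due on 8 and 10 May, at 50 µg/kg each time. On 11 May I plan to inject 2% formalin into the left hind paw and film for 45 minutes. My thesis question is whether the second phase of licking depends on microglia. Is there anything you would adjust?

Licking reflects signals passing through the dorsal root ganglia and spinal cord, where macrophages and microglia respectively can amplify them. Your toxin removes both, even after 24 days, so 11 May would probably confound them. Inject formalin and film on 13 May, when ganglion macrophages should have repopulated while spinal microglia remain sparse. That window rests on little evidence, and a second-phase reduction alone cannot identify the missing cells. Afterwards, stain these females' cord, lumbar ganglia and paw skin, looking for low microglial counts alongside normal macrophage counts.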